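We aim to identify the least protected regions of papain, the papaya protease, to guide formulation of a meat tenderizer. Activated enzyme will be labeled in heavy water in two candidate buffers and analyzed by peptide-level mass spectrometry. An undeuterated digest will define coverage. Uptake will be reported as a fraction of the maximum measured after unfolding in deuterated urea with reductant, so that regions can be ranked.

The customary single unfolded control provides no maximum for any peptide lost while it is being made. Human prolyl oligopeptidase suffers such losses in 6 M guanidine near neutral pH. Whether they extend to papain or urea is not established, so we will test our own preparation.

Parallel controls will contain either a papain active-site inhibitor or its solvent. We will first try inhibiting before adding urea, judging dose and benefit by peptide recovery. Deuterium fraction, quench and analysis will match the labeled samples. Both controls will be compared with the undeuterated digest, and absences will be examined against papain's cleavage preferences.

If the solvent control retains everything, it will provide all maxima. Otherwise, the inhibited control will provide those it restores. The catalytic cysteine peptide will come from the solvent control where detectable, since covalent inhibition could conceal it. Each sample mass increase will be divided by the selected maximum increase.

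For peptides missing from both, we will review inhibition and sample handling, omit them from the ranking and compare buffers using uncorrected uptake.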